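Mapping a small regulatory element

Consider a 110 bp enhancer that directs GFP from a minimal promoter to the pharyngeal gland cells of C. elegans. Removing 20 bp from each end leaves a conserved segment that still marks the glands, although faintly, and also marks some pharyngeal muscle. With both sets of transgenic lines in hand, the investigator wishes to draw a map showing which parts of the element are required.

The customary approach marks everything trimmed away as dispensable, but this confuses activity in isolation with function in the whole element. A trimmed core may reach the glands through broad activity that is normally restrained. Because deletion and substitution produce different spacing and junctions, that same core can be entirely silent between mutated flanks.

Take the shortest fully specific fragment, including margins beyond the conserved segment, as the reference. Delete each flank singly and both together, then make three matching substitutions of unchanged length. Score glands and other tissues separately, and test the core in both orientations.

Where the two series conflict, add a second replacement sequence and intermediate native truncations. Verify silence in several independent, marker-positive lines beside the reference. Silencing by two nonoverlapping substitutions argues against a chance repressor site.

Finally, halve and block-mutate the core to seek opposing activities, repeating useful mutations in the reference. Annotate the map with the context of each test. How often such conflicts occur is unknown, and reporter findings need separate confirmation at the native locus.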